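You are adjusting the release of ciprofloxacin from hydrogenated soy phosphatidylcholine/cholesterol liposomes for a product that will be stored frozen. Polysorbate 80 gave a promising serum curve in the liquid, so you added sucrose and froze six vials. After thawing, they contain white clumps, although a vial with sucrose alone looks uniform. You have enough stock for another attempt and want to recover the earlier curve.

**Likely cause.** Polysorbate 80 can agglomerate these liposomes during freeze-thaw even when sucrose is present. Good behavior in a liquid does not predict survival on freezing. Replace it with polysorbate 20 or Brij 30.

**What replacement can achieve.** It should give a uniform suspension, but is unlikely to restore your curve. Freezing turns much of the enclosed drug into crystals, and the lower dissolved concentration cuts release to something like half the unfrozen rate. A compatible surfactant chiefly raises the amount already free at the start. If you need speed throughout, give up frozen storage and use 0.2–0.4% polysorbate 20 under hypotonic conditions.

**Remedy, if a burst and slow tail will do.**

1. Bring fresh stock to 12.5 mg/mL ciprofloxacin and 90 mg/mL sucrose, about four parts sugar to one part lipid by weight.
2. Try polysorbate 20 at 0.05%, 0.1% and 0.2%, expecting bursts from about a tenth to a third of the drug. Brij 30 at 0.05–0.3% is an alternative if somewhat larger vesicles are acceptable.
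3. Set aside unfrozen controls, and prepare a surfactant-free vial for freezing.
4. Mix, equilibrate for thirty minutes, and freeze 1 mL aliquots in liquid nitrogen.
5. Thaw at room temperature and vortex. Check immediately and half an hour later, rejecting anything with sediment or increasing haze.
6. Promptly measure free drug and release in 50% serum at 37°C, before leaked drug can crystallize. Select the concentration from the thawed values, since most leakage occurs during freeze-thaw.

**Confirming the fix.** Report the initial percentage free, R0, separately from 100 × (R30 − R0)/(100 − R0), where R30 is the thirty-minute percentage. Size growth without haze may just mean that crystals are stretching the vesicles, which cryo-electron microscopy can confirm.

The evidence is sparse, and neither the cause nor the concentration threshold of agglomeration is established. Freeze a small pilot before committing your stock.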